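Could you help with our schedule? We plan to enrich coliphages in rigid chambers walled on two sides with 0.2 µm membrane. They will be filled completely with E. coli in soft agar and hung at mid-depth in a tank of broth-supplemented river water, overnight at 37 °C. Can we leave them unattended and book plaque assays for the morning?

Yes, small cultures that meet their sample through a membrane are familiar, and my first question is always whether they'll keep their liquid. In filter plates resting on water, wells can shrink unless sealed with adhesive film, and soft agar may then yield nothing. The loss is probably evaporation or drainage, so it takes a surface exposed to air or contents standing above the surrounding water.

Your chambers have neither. They are full and submerged, with nowhere for vapour to go and no lower level to run down to. Leave them overnight as designed, with no added covering or visits to top up. In the morning, mix the agar with phage buffer, filter it and plate.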